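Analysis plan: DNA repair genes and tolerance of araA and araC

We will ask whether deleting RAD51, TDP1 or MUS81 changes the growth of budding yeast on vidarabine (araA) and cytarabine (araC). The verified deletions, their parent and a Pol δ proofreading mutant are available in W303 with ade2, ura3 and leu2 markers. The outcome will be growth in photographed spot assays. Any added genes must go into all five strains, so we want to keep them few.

Strains. All five will receive human adenosine kinase (ADK) and deoxycytidine kinase (DCK) in a single LEU2 integration, with ade2 and ura3 repaired separately. Poor initial phosphorylation is the chief barrier to drug action, so healthy growth without these enzymes would say little about repair. We will not use a transporter with DCK alone, because that risks underactivating araA and native import suffices on our chosen plates.

Conditions. Plates will contain defined medium lacking thiamine, adenine, uracil and leucine. Threefold dilutions will be photographed over five days.

Dose selection. Titrations will begin near 10–20 μM and include a kinase-free parent. For each drug, we will fix a dose that inhibits the engineered proofreading mutant while sparing the engineered parent.

Interpretation. A deletion will count as sensitive only if it falls behind the parent relative to drug-free plates and has comparable ADK and DCK on blots. Gemcitabine should not separate the proofreading mutant from the parent.

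Contingency. Weak inhibition despite verified expression will prompt the addition of hENT1.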